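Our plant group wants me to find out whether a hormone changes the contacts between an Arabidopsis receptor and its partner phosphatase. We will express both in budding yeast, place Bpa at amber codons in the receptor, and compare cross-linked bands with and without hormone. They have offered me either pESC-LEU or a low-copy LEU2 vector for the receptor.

The proteins come from a plant, but yeast will translate them, so the marker region matters. In pESC-LEU, a leucine tRNA gene starts 463 nucleotides upstream of the LEU2 coding sequence and is reported to markedly weaken Bpa incorporation. With an untouched vector, bands might be too faint in both conditions to reveal a hormone response.

I will disable that gene before introducing amber codons. That means verifying that HpaI and SfoI have no other sites, cutting with both, and ligating the purified backbone's blunt ends. I will then sequence across the join and test growth without leucine.

Choosing the low-copy vector would not excuse me from reading its sequence. If the tRNA gene is absent, no repair is needed. If it is present, interference is plausible but untested, and inverse PCR can remove it while preserving the LEU2 promoter.

Even for pESC-LEU the evidence is qualitative, so I will try one receptor mutant on both versions. Hormone comparisons can begin once a known contact gives a band dependent on Bpa and light.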